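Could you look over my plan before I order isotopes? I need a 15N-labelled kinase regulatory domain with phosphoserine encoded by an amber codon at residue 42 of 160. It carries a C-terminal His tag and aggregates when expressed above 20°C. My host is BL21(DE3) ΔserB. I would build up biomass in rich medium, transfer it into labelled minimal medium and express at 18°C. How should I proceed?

Go ahead with your high-density, cool expression. That approach becomes unreliable in strains lacking release factor 1, such as B95 derivatives, where misreading of the amber codon produces full-length protein without phosphate. Those strains call for dilute, warm growth in complete labelled medium. Your BL21 host retains the factor, so failed incorporation mostly ends the chain. The resulting 41-residue fragment has no His tag and should wash through the column.

1. Start from fresh cotransformants and grow an overnight starter in non-inducing medium, selecting for both plasmids.
2. Build up dense biomass in rich medium as planned.
3. Pellet gently and resuspend in labelled minimal medium. The serB deletion makes the cells dependent on supplied serine, so include a source compatible with your labelling, such as a labelled algal hydrolysate supplement.
4. Let the cells recover, cool to 18°C and induce with IPTG. Warming this culture would only aggravate your aggregation problem.
5. Purify by nickel affinity. Phosphatase inhibitors are sensible during lysis, because correctly installed phosphate can still be removed.
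6. Run the product on a Phos-tag gel alongside the unphosphorylated domain. Divide the shifted band's intensity by the combined shifted and unshifted intensities to obtain the modified fraction.
7. Confirm the intact mass, allowing for 15N. A species 80 Da below the expected phosphoprotein points to dephosphorylation. Try ion exchange if there is enough to complicate your spectra.

Rehearse these steps on a small scale without isotope to choose a harvest time and measure yield. The litres you need equal your target phosphoprotein mass divided by the product of purified yield per litre, modified fraction and recovery from any extra separation. Order isotopes for that volume.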